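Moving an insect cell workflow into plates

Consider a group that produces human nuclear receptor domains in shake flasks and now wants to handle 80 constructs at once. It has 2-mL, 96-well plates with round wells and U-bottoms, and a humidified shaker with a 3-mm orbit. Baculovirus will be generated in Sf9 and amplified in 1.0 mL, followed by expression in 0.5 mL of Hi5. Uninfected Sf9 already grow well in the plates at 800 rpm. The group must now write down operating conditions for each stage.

Use 1,200 rpm for growth, transfection, amplification and expression. Although 800 to 1,000 rpm seems kinder to the cells, it lets Hi5 settle and grow poorly. It also lets Sf9 settle once they are infected, making amplification unreliable. Sinking speed follows the square of diameter, so a cell that swells by 25% falls about 1.6 times as fast. Success with healthy Sf9 is therefore no reason to retain 800 rpm, even for the stages that use only Sf9.

1. Verify in the shaker's specifications that 3 mm is the orbit's diameter. Set 1,200 rpm and leave it there after infection.
2. Cover the plates with breathable seals and hold them at 27 °C and about 70% relative humidity. End each incubation within about four days, as evaporation changes the medium.
3. Test the most demanding cultures, which here are visibly swollen Sf9 at 1.0 mL and Hi5 at 0.5 mL. Stop the shaker and look at once for a deposit. Sample the upper liquid, resuspend the well and sample again. A higher second count reveals settling.
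4. When comparing speeds, go to both sides of the target, as with 1,000, 1,200 and 1,400 rpm. A range that stops at 1,000 may offer only inadequate choices. Require freedom from sediment, sustained viability and dry seals.
5. Measure titer and protein yield alongside flask cultures. Investigate settling first if wells disagree. A fluorescent marker helps locate weak infections, and another round of amplification can level them.

These checks matter because the setting derives from one laboratory's work, and neither the penalty for slower shaking nor the highest safe speed is established. Square wells, different orbits and fills outside 0.5 to 1.0 mL require separate validation. For a different orbit, matching a = (2πN/60)² × d/2 to about 24 m/s², with N in rpm and diameter d in meters, gives only a starting point, since the flow pattern changes too.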